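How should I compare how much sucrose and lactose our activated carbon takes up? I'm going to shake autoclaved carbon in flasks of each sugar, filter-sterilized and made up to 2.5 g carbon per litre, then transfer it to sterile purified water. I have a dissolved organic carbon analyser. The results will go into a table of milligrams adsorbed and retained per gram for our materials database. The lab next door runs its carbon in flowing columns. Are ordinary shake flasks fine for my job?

Yes, use the flasks. They cause trouble when someone grows bacteria in them to choose a preload for once-through columns. Mineral shortage in a closed flask of groundwater can put LB ahead of sucrose, even though sucrose gives more early biofilm in the columns. Your solutions are sterile and your table reports adsorption and retention, so no growth ranking is involved. A closed flask gives you just the mass balance you need.

1. Wash and dry the carbon, weigh it into replicate flasks for each sugar, and autoclave it as planned. Record each dry mass.
2. Measure the starting dissolved organic carbon of each solution. For sucrose, 5.9 g/L gives your 2.5 g carbon per litre.
3. Add 4 mL of solution per gram of carbon. Shake for 24 hours at room temperature and 150 rpm.
4. Filter a sample to remove fines, dilute it into the analyser's range, and measure the final concentration.
5. Calculate uptake as (starting concentration − final concentration) × volume ÷ dry mass. With concentrations in mg carbon per litre, volume in litres and mass in grams, the result is in mg carbon per gram. This dose supplies 10 mg per gram, so a value near 10 means almost complete uptake at that dose.
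6. Drain the carbon thoroughly, add a known volume of sterile purified water, and shake for another 24 hours.
7. Measure dissolved organic carbon in that water. Calculate release as concentration × rinse volume ÷ dry mass, after allowing for any loading solution carried over with the wet grains.
8. Subtract release from uptake to get the amount retained.

Enter the mean and spread of uptake and retention for each sugar in your table, together with the dose, temperature and contact times.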